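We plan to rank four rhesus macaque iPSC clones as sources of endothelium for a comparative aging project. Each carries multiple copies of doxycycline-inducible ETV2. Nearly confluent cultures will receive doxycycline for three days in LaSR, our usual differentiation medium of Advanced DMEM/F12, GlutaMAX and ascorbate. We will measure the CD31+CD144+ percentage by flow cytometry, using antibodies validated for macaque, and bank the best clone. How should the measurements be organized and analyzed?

A day-three percentage arises from the cells that convert, multiply and survive in a particular medium, so it describes the clone and the medium together. In high-copy human ETV2 clones, plain DMEM/F12 gives over 95% double-positive cells, whereas LaSR can give only about 30%. Whether macaque cells respond this way is not established, so we will test both media before rejecting any clone.

1. We will seed matched Matrigel-coated wells of each clone in its normal maintenance medium with 10 µM Y-27632. We will use 2 million single cells per well of a six-well plate, aiming for near confluence after 24 hours.
2. We will then rinse and give half the wells LaSR and half plain DMEM/F12, both with 1 µg/mL doxycycline. The plain wells will receive no serum, growth factors or insulin, since added insulin lowers purity in the human system. ITS and standard B-27 will be excluded as a precaution.
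3. We will feed daily, harvest with Accutase at 72 hours, count live cells and stain for both markers. The whole comparison will be repeated on separate passages.
4. For each well, we will calculate purity as live double-positive cells divided by all live cells. Yield will be purity multiplied by the live count, divided by the number seeded. We will report both, since a very pure well can hold few cells.
5. We will adopt plain medium for any clone whose purity in it approaches 95%. Otherwise, we will retain LaSR where it performs better. Poor results in both will prompt checks of confluence, ETV2 induction and copy number.
6. If a pure culture is short of cells, we will add wells and first try two days of expansion at about 30,000/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2, feeding after one day.

We will rank each clone in its chosen medium by purity and then yield, and bank the leader with that medium recorded.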